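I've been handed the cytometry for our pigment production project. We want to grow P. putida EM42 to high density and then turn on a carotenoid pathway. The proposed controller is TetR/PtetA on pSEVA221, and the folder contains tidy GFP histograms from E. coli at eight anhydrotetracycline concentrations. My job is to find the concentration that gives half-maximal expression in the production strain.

There may be no half-maximal dose to find. This cassette can be almost fully on in uninduced P. putida despite its low copy number, so I should expect about 1-fold induction. Other labs' results vary, and some identically named cassettes work, so I'll test our exact GFP plasmid. I'll measure both hosts with zero and full inducer at zero, one and two hours, including empty vector. From the medians I'll calculate (induced − empty)/(uninduced − empty). If the peaks separate, I'll titrate. If they're bright and overlapping, with a ratio near one, delayed production needs a retuned or different regulator.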